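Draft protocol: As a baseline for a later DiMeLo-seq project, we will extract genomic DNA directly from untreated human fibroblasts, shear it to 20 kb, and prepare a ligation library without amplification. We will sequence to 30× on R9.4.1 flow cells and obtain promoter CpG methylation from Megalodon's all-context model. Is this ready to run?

Comments: A caller that reports two marks can still misread one when both sit close together. In DiMeLo-seq reads, this model loses much of its CpG accuracy, probably because neighbouring 6mA produces currents that it doesn't recognise. Such reads need Nanopolish or nanoHiMe for CpGs, with 6mA called separately in roughly 50-bp windows.

That failure requires adenine methylation near the CpGs. Your baseline DNA never meets an adenine methyltransferase, and human DNA carries little or no 6mA of its own. Megalodon calls CpGs well on such material, so proceed as drafted.

1. Prepare the native library and sequence to 30×.
2. Run the all-context model.
3. Summarise its CpG calls by promoter.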